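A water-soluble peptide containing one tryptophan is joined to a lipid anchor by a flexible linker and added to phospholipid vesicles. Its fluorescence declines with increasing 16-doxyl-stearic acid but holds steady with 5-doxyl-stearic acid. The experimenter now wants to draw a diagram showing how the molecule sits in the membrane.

A hurried diagram would put the tryptophan in the core, possibly 1–2 nm too deep.

Question 1. Why is that placement unsafe?

Answer. Buried residues generally feel both probes. A response to 16-doxyl alone can come from a surface residue, probably because the flexible chain carries its label up to the interface. No depth follows from this pattern.

Question 2. Which measurements would locate the residue?

Answer. Excite at 290 nm and add acrylamide, both in buffer and with vesicles. The slope of unquenched over quenched intensity against concentration is Ksv. Retaining roughly 60% or more of the buffer value favors exposure, especially with emission near 350 nm. A steep fall with bluer, brighter emission favors burial. Include untagged peptide, since Ksv can drop somewhat without binding.

Question 3. What else is needed before drawing it at the surface?

Answer. Binding must be shown separately, for example through the di-8-ANEPPS excitation ratio, because free peptide is also accessible. Then draw the anchor within the bilayer and the exposed tryptophan at the headgroups.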